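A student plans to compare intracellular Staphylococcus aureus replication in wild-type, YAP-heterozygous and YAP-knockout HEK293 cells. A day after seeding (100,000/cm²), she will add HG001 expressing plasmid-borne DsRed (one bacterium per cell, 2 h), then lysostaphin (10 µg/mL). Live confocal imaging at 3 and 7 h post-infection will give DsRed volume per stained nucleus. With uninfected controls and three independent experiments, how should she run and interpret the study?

I first want to know whether red volume can follow bacterial number over four hours. A coccus occupies roughly 0.5 µm³, and if intracellular doubling takes one to two hours, I expect about a four- to sixteenfold rise, or less with a lag. Even 100 bacteria occupy little of a host cell of roughly 2,000 µm³, so space won't run out. Blur enlarges single cocci proportionally more than clusters, which may compress the increase but should preserve the ranking.

Dead bacteria can stay fluorescent, DsRed takes time to mature, and plasmids can be lost. However, daughters inherit mature protein, thresholded volume tolerates moderate dimming, and a few generations allow little plasmid loss. To create a false twofold difference, about half the signal would have to be dead or missing in one line alone. That seems unlikely over this short window, though it could matter for a small effect.

I also wonder about losing heavily infected cells, since HEK293 cells attach loosely and the bacteria will multiply during the two-hour exposure. With a low starting dose and a seven-hour finish, I expect limited loss, and her images and nuclear counts should reveal substantial damage. Lysostaphin at this concentration lyses extracellular cocci within minutes to tens of minutes, so the 3 h baseline should be essentially intracellular.

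I would run it as planned, keeping lysostaphin present and using identical, unsaturated imaging settings and thresholds. She should read the 3 h volume per nucleus as uptake plus early growth, then compare the 7 h to 3 h ratio between lines, which allows for differences in entry. A larger ratio in the knockout would indicate that YAP restrains net intracellular growth, and the heterozygote need not fall midway. Colony counts from parallel wells would help if she wants to express that result as viable numbers.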